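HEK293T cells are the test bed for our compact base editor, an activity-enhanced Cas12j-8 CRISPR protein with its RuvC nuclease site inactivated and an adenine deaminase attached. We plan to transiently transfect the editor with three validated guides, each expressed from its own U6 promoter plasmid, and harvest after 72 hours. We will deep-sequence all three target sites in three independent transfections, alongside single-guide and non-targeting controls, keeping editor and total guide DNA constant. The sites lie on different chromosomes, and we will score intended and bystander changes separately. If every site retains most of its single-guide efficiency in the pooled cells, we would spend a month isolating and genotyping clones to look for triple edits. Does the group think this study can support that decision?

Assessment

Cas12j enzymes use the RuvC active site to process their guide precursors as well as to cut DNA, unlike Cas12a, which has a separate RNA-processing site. Does anything here depend on that processing activity? Each guide has its own U6 promoter and is already validated, so there is no shared transcript to divide, and the single-guide controls will show each working with this editor.

Mixing does cut each guide's dose to a third and may introduce competition, but the planned comparison measures that combined penalty directly. The harder issue is that pooled reads cannot link edits on different chromosomes. Co-transfected plasmids usually enter cells together, however, so edits should coincide at least about as often as chance predicts. If 30% of cells were edited at each site, roughly three clones per hundred would carry all three, whereas 10% would give one per thousand. Editing every allele would be rarer. Sequencing supplies absolute frequencies, with bystanders scored separately, so the workload can be estimated beforehand.

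Yes, the study can support the decision with good confidence. Run it as planned, and use the measured frequencies to choose how many clones to genotype.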